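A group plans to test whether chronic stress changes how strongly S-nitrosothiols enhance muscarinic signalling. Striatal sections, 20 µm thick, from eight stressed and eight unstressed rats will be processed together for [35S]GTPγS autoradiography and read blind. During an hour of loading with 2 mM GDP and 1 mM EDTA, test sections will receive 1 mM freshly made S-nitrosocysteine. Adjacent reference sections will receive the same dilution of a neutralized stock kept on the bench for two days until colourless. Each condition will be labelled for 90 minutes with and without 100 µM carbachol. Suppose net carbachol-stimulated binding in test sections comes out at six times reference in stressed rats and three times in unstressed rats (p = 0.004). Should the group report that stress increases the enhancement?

Let's start with what the design protects us from. Processing everything together and reading blind makes batch and observer effects unlikely. Adjacent sections control for anatomy, and subtracting binding without carbachol removes a simple additive shift in basal signal. Provided the rat was the unit of analysis, chance is not an attractive explanation either.

Now, what does six versus three compare? In arbitrary illustrative units, test and reference could be 120 and 20 in stressed rats against 60 and 20 in controls. They could equally be 60 and 10 against 60 and 20. In the second case, the treated sections are identical and the whole difference lies in the reference. That could still be greater fold enhancement of a weakened response, but only if the reference represents untreated tissue.

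Does it? Loss of colour tells us that the S-nitrosothiol has gone, but not that the remaining solution is inert. We expect nitrite and cystine, with up to 0.5 mM cystine from 1 mM starting material. Nitrite is fairly unreactive at neutral pH, but cystine can exchange with protein thiols, the very groups we are trying to modify, and EDTA does not prevent that exchange. Fresh reagent also decomposes, but we cannot assume equal exposure, especially with EDTA slowing its breakdown.

Would an effect of the aged stock simply cancel between groups? It would if it were proportionally the same in both. However, stress may alter tissue redox state, and our hypothesis itself proposes different sensitivity to thiol chemistry. Greater suppression of the reference in stressed tissue is therefore a credible risk, although we have no evidence that it occurs.

So I am fairly confident that we should not report increased enhancement from these ratios alone. We should add adjacent sections loaded with buffer only, with and without carbachol, and compare absolute net binding across all three conditions. If the stress difference holds against buffer, we can make the claim.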